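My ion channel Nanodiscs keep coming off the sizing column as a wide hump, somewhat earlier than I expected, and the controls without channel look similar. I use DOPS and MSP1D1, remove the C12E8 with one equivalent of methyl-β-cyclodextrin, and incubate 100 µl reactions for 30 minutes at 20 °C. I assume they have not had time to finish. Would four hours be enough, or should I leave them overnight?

Raise the temperature, because extra hours at 20 °C are unlikely to help. When cyclodextrin withdraws the detergent, DOPS needs more warmth to make uniform discs than its low melting point suggests. A wide, early hump fits assembly that was too cool.

Give each tube 5 minutes in a 30 °C block, mix in the whole cyclodextrin dose, and move it to ice after another 10 minutes. Look for a taller, narrower peak at 280 nm in your controls. The gain for loaded discs is less certain, so check the channel's profile and function too.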